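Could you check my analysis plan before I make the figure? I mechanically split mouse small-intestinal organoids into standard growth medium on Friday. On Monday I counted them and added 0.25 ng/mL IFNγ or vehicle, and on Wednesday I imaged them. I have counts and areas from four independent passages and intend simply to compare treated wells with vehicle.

Your comparison is sound. IFNγ confounds growth measurements when it reaches freshly broken fragments, which need about 90 minutes to recover. Yours had from Friday to Monday, so they were already established. Two days of exposure is also well short of the five that can deplete stem cells.

Go ahead and average the wells within each condition and passage, then divide treated area by vehicle area. Plot those four ratios with a confidence interval, treating passage as the replicate. Show Wednesday's counts relative to Monday's alongside them to describe survival.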